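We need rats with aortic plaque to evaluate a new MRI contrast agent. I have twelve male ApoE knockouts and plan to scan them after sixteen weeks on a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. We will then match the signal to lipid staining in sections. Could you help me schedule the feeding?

Change the diet before booking scans. That formula can kill every knockout within two weeks, suddenly and apparently from pulmonary edema, although wild-type rats tolerate it for months. Use chow if mild root lesions at six months old will suffice. Otherwise, pilot a cholate-free Western diet in a few knockouts for at least four weeks. Check breathing twice daily, euthanize any rat struggling to breathe, and reject the diet if necropsy shows edema or emboli. Laboratories report mixed outcomes, so confirm survival in your line before committing the rest.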